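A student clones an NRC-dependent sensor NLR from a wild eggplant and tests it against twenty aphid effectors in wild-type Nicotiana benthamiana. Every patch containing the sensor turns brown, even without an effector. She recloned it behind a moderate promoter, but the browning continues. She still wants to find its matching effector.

**What could explain the browning?** The sensor may activate N. benthamiana's own NRC helpers unaided, even at reduced expression. Survival of nrc2/3/4 leaves given the sensor alone would support this.

**Would adding a wild eggplant NRC solve it?** It would not in wild type, where the resident helpers remain. She should infiltrate knockout leaves with sensor, donor NRC and one effector together.

**Which donor NRC should she use?** She must test them, because some may also misfire. It should stay quiet with her sensor yet support death with a known compatible pair.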